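An electrophysiologist would naturally assume that equal doses of RNA give two channel subunits equal influence. Yet when frog oocytes receive the potassium channel subunits human β2 and mouse β3a, the currents resemble β2's alone. On its own, β3a works well, and its disadvantage remains unexplained.

A yeast biologist can be similarly misled. Oleate is routinely fed to cells to induce peroxisomes, but it makes two transporters appear unable to bring ATP into them. A derivative of oleate probably competes for passage. Both cases show that poor performance beside a competitor says little about ability, which matters for a common request to our facility.

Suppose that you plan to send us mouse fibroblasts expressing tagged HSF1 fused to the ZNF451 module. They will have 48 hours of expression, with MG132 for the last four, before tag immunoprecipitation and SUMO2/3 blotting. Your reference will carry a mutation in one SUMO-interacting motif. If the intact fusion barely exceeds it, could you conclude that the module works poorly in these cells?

You would be judging one consumer of a cellular supply while favouring all the others, which can leave a competent enzyme with little to use. MG132 is the routine additive, like oleate, and SUMO2/3 is the contested resource, like the transporters. Your fusion could be overshadowed as β3a is, though that implies no common mechanism. You might reject a working tool.

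With p53 in HEK293 cells, proteasome inhibition can reduce module-driven modification, probably by locking SUMO2/3 onto other proteins. Experience differs between labs, and for your fusion this is only a suspicion. Please send untreated cells as the main sample, plus a matched MG132 sample, both lysed with 20 mM N-ethylmaleimide. We will compare SUMO2/3 per tag to see whether the drug hurts. Rebuild your reference with both motifs mutated too, because single mutants can retain activity in cells.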